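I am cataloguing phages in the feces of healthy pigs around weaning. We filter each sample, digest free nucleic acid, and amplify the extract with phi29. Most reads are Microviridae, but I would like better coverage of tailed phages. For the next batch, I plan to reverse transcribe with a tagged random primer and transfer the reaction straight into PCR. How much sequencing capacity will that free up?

Budget for no gain, because Microviridae may dominate just as much. Reverse transcriptase also copies DNA, and their single-stranded genomes can accept primers while tailed phage genomes stay closed. Leftover tagged primer can then supply the second tag during PCR, without a separate second-strand step. Dropping phi29 therefore neither reliably lowers their share nor tests whether it is inflated. This mechanism is untested, results are mixed across labs, and pig feces may differ from human stool. First run a few extracts both ways with known single- and double-stranded DNA spike-ins, and compare recovery.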